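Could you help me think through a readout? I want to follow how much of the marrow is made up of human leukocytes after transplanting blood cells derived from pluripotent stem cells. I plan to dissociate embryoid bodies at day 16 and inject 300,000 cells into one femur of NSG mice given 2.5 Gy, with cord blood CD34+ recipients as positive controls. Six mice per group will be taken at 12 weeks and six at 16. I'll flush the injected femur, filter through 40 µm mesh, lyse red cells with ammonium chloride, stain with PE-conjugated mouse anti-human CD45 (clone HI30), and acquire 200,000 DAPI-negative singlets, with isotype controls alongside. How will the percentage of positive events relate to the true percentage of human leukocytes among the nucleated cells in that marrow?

Since mouse cells will probably vastly outnumber human ones, I would first consider whether they could pick up the antibody. HI30 does not recognise mouse CD45, so the realistic sources are Fc receptor binding and autofluorescent myeloid cells. With dead cells and doublets excluded, I would expect roughly 0.01 to 0.1% background, or 20 to 200 of your events. Human lymphoid and myeloid cells generally stain well above it. That is negligible at 1% engraftment, but matters if your stem cell-derived grafts yield only a few hundredths of a percent. Mouse Fc block and untransplanted marrow stained with HI30 will establish that floor better than the isotype alone.

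The other question is whether preparation changes the proportions. Flushing leaves some endosteal cells behind, the mesh removes clumps, and ammonium chloride can cost some erythroblasts, while incomplete lysis leaves red cells in the denominator. Seriously distorting the result would take large, selective losses or heavy red cell carryover. With ordinary lysis and scatter gating, I would expect only a modest relative shift. Human erythroid and stromal cells lacking CD45 will go uncounted, which is appropriate for your question.

The percentage of positive events should therefore closely track the true percentage of human leukocytes among nucleated cells in that femur, at both time points and in both groups. Treat values near the untransplanted background as below detection. If cord blood gives a clear population and the embryoid body cells give little or none, the likeliest explanation is poor engraftment.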